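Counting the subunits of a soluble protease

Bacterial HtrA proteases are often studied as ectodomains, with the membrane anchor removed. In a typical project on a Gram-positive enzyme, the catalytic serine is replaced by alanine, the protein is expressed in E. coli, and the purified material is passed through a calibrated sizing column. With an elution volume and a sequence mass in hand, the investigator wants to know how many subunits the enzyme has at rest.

A count taken straight from this column could be sixfold too high, because the alanine substitution can turn a monomeric HtrA into a mostly hexameric preparation. Refolding removes trapped peptides but leaves the mutation, so it cannot settle the matter. Instead, purify the matching wild type, which often survives handling. Confirm that it is full length and cleaves β-casein, then size both proteins at equal concentrations without substrate. Assign the resting state from the wild type, without presuming a trimer. How widespread the effect is remains unknown, so make this comparison for each enzyme.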